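Fucoidan competition is meant to reveal how much nanoparticle uptake passes through a macrophage's scavenger receptors. At saturating doses without serum, however, fucoidan can also boost uptake of uncoated particles, for unknown reasons, and so disguise the receptors' contribution.

Competition with unlabelled antibody fragment is meant to isolate receptor binding. With tracers bearing a cell-penetrating peptide, it can lower binding even on nominally receptor-free cells, possibly by displacing nonspecific contacts. Both blockers shift a background assumed to be fixed.

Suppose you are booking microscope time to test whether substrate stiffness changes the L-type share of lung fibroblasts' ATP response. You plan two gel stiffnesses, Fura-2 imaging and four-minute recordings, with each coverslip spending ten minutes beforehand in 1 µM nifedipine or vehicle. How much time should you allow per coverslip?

The schedule depends on whether this blocker also moves its background, since any such shift gets counted as inhibition. Here the background is resting calcium, which, on limited evidence, 1 µM nifedipine can raise in lung fibroblasts. An unwatched rise could exaggerate the L-type share. Unlike background binding, it can't be subtracted away, because stores may have changed. Allow sixteen minutes plus handling, and book a preliminary session.

1. In that session, test both stiffnesses with 50 mM KCl replacing equimolar NaCl, then ATP. If only ATP works, nifedipine adds little.
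2. Otherwise, record two drug-free minutes and all ten wash-in minutes, including for vehicle.
3. If traces stay flat, make the four-minute ATP recording. If they rise, pilot an unrelated blocker alone.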